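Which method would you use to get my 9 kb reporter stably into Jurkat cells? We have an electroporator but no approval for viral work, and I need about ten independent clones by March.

I'd use piggyBac, which carries 9 kb comfortably. Put the reporter and a puromycin marker between the transposon ends.

Electroporate ten million log-phase cells with 20 µg of endotoxin-free transposon and 5 µg of transposase plasmid, starting at 250 V and 950 µF in 400 µL of serum-free RPMI in a 4 mm cuvette. Divide them immediately into twelve pools, since clones from separate pools will be independent.

After 72 hours, select at your kill-curve dose, usually 0.25 to 1 µg/mL. Clone at 0.5 cells per well in 20% serum with conditioned medium, keeping each pool's best responder. Allow eight to ten weeks.

Sleeping Beauty is a good substitute if it's already available. Linearised plasmid avoids recloning but yields fewer intact integrants, while AAVS1 targeting is better for matched expression.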